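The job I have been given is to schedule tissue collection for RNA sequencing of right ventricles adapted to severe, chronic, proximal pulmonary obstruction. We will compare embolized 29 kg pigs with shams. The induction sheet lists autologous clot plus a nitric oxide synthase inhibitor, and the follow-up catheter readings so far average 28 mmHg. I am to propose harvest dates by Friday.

That 28 mmHg is barely above sham pressure. Clot dissolves, so we would be sequencing lightly loaded ventricles. I'll propose replacing both clot and drug with long silk, which forms persistent proximal plugs. That means 15–30 size 0 strands, each 15 cm and separately flushed with saline, at each of three weekly sessions (left, right, left), keeping the right cranial lobe open and dosing under hemodynamic monitoring. Harvest follows four weeks after the third. As the method is little tested, I'll first verify plugs and pressures near 50 mmHg.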